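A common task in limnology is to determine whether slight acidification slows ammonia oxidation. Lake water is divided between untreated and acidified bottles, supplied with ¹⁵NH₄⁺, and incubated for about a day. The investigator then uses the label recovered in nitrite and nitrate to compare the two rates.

In at least one lake, rates based on ammonium's initial label fraction fall 10–15% with mild acidification, whereas ¹⁵NO₂⁻ isotope dilution shows no decrease. Before calling so small a difference inhibition, measure that fraction at the start and end in each treatment. Try recalculating the rate as labeled product divided by time and mean fraction, and confirm any surviving difference in newly sampled water. If ammonium isotopes are unavailable and rates are around 0.5 µM daily, run paired ¹⁵NO₂⁻ bottles. Report a shared decrease as supported and a disagreement as unresolved.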